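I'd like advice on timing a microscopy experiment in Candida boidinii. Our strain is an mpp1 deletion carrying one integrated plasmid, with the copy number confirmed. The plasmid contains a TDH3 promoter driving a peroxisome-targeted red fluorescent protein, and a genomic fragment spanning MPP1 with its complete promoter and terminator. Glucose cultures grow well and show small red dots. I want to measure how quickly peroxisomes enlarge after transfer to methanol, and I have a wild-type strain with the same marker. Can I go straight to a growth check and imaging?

The detail that matters is which gene sits behind TDH3, and in your plasmid it is the fluorescent marker. MPP1 has its own promoter and is present once, so you can proceed.

Trouble arises when TDH3 provides the only supply of Mpp1. That supply misses the steep rise that methanol normally triggers, leaving too little alcohol oxidase and dihydroxyacetone synthase. One copy will not support methanol growth in this species, and additional copies can bring back slow growth with lingering formaldehyde. Such a strain needs a copy-number series and formaldehyde measurements. Your construct preserves the normal induction, so a routine complementation check is sufficient.

1. Start three independent glucose cultures each of your strain and the marked wild type. Include the uncomplemented deletion as a negative control for growth.
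2. Harvest during exponential growth, and image the marked strains for time zero.
3. Wash the cells twice in medium without a carbon source, because leftover glucose represses the methanol genes.
4. Resuspend all cultures at the same density in your usual methanol medium, with identical volumes and shaking.
5. Follow optical density for several days. The complemented strain should grow much like the wild type.
6. Collect image stacks every two hours for the first eight hours and again the next day. Keep the exposure fixed, and avoid saturated pixels, which make organelles look larger.
7. Apply one segmentation rule to every image, and record peroxisome size and number per cell. The smallest dots may be below the resolution limit, so treat their apparent sizes as upper bounds.
8. Plot size against time, treating each culture as one replicate, and adjust the sampling interval if you have missed the steepest part.

Once growth agrees with the wild type, report the enlargement rate from those curves in the usual way.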